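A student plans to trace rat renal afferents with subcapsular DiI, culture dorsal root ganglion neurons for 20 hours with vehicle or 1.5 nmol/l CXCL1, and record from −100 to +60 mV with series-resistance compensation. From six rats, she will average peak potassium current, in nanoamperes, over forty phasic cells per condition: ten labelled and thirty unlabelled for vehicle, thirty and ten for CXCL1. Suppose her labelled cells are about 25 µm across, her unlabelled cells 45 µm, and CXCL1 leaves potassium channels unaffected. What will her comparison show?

With channels unaffected and every cell phasic, one might expect equal mean currents. However, whole-cell current scales with membrane area, and her groups contain different mixtures of sizes. A 45 µm neuron has roughly 3.2 times the area of a 25 µm neuron. Assuming similar current density and calling a small cell's current one unit, the vehicle group averages about 2.7 units and the CXCL1 group about 1.6. She should divide currents by capacitance (pA/pF) and compare treatments within labelled and unlabelled cells separately.

As planned, her comparison will show roughly 40% less potassium current with CXCL1, an apparent inhibition produced entirely by which cells she sampled.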